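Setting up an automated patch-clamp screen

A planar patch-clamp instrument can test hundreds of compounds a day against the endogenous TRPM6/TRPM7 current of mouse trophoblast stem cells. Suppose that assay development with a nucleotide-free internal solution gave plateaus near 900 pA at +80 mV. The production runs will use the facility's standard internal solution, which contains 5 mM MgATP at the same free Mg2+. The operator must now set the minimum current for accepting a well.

Each well's current develops as internal solution replaces the cytosol, exposing the channels to the supplied MgATP. Overexpressed heteromers reportedly resist this inhibitor, but native TRPM6 only shifts the IC50 from about 1.5 to 3.2 mM. Estimate the plateau as I = I0 / (1 + ([MgATP]/3.2)^1.8), with I0 the nucleotide-free amplitude and MgATP in mM. At 5 mM, about 30% remains, or roughly 280 pA, so a threshold based on 900 pA would reject healthy wells. Lower MgATP to 1–2 mM to keep 70–90%, or accept the smaller signal. Check the estimate on one plate containing both solutions before fixing the threshold.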